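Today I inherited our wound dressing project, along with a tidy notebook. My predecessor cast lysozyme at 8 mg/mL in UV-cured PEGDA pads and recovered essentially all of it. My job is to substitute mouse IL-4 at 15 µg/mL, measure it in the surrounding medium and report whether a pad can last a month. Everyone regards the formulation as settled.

The protein concentration is about to drop more than five hundredfold. Initiator radicals probably consume a limited quantity of protein, which would be invisible in those lysozyme results yet could account for virtually all my IL-4. I cannot count on carrier albumin for protection either.

So the pads must be polymerised empty. My mix will contain 10% 4 kDa PEGDA and 0.5% Irgacure 2959, plus 5% potassium 3-sulfopropyl acrylate to retain the cationic cytokine through charge. After ten minutes at 365 nm with oxygen excluded, I will wash them for five days in warm PBS, sterilise them and rinse three times. Only then will they meet IL-4, at 2 µg/mL in five times their cast volume, for a day at 37 °C.

I must save that solution, because its depletion relative to a padless tube gives uptake. Summing concentration times volume over complete medium changes, then dividing by uptake, gives fractional release. A month is plausible in culture, provided week-four samples stimulate cells like matched fresh IL-4. Performance in wounds remains untested.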